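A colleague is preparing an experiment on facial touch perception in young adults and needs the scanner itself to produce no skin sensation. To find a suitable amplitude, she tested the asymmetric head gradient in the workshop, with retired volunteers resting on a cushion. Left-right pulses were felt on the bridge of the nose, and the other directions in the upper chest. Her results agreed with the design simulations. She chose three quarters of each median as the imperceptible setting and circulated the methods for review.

The left-right setting could produce the very facial sensations this experiment must exclude. That axis is especially sensitive to where the head lies, with each centimeter footward adding something like 20 mT/m to the threshold. A cushion leaves depth unknown, and the shoulders make outward errors likelier. Retired volunteers will also tend to tolerate more than young adults. Together these effects can consume her whole margin, whatever the simulations say.

She should remeasure inside the scanner, left-right first, with 20–30 young adults. Each should lie in the experiment's RF coil at the deepest position used, with the glabella located on an image. She should step up to first sensation at several rise times, record where it occurs, and repeat at 2 and 4 cm outward, because the quoted slope may not hold for her coil.

A logistic fit on amplitude, rise time, age and offset, retaining people who never felt anything, will give the probability of sensation. She needs a low probability at full insertion. Individuals differ more than twofold, so she should also check each participant.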